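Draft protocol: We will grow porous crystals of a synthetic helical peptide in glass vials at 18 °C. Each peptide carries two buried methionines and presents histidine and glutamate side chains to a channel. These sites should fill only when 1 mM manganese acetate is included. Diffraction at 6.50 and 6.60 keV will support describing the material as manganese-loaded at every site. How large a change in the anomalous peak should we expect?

Comments: The draft makes a claim about total composition from a measurement that singles out one component. Anything else occupying equivalent positions goes unrecognized, and even a trace impurity can probably take a large share if it binds strongly enough.

Your channels offer the same ligands as protein sites where unadded zinc can outweigh added manganese. Whether this peptide behaves that way is unknown, but the planned result could look persuasive in either case. Pure manganese should give roughly an eightfold rise, and an equal mixture with zinc still gives about threefold. Because the lower peak is weak, that ratio is hard to measure well, and you could seriously overstate the loading.

A requirement for manganese salt, even with a clear manganese jump, leaves room for a zinc-rich site. Please amend the protocol as follows.

1. Record emission spectra at about 12 keV from crystals grown with and without the acetate. These list metals without locating them.
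2. Scan the edges, and collect your manganese pair plus 9.60 and 9.70 keV for zinc on one crystal at low dose. Add a pair for every other metal detected.
3. Use common phases and resolution, and scale each channel peak against the methionine sulfurs, allowing for sulfur's f″ at each energy.
4. Describe the sites as mixed if two elements jump. Name manganese alone only if adequate data show no competing jump.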